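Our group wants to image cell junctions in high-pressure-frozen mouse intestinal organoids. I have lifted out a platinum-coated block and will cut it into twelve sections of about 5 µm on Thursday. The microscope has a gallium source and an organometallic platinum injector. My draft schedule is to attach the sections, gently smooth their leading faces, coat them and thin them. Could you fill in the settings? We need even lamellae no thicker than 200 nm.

Your schedule needs one addition, which matters more than fine-tuning the currents: cover the section tops with platinum before smoothing the faces.

Platinum deposited on a rough face contains gaps, which seed thickness streaks known as curtains. However, smoothing sends the beam through the top of each section, and cutting leaves that surface bare. Its unevenness is thought to print grooves into the face, however gently you mill, and the coating then follows them.

1. Secure all twelve sections to the grid.
2. Position the grid perpendicular to the injector and cap the tops for approximately 20 seconds.
3. Bring the grid perpendicular to the ion beam. Run a cleaning cross-section through the cap along each leading face at 30 kV and 1 nA, with the depth set near 4 µm.
4. Examine the faces. Should any be grooved, inspect the cap before reducing the current.
5. Move to the milling angle, roughly 10°, and coat the smoothed faces for approximately 60 seconds.
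6. Use 1 nA to reach 2 µm, 0.5 nA to reach 1.4 µm, 0.3 nA to reach 800 nm and 0.1 nA to reach 500 nm.
7. Complete thinning to 150–200 nm at 50 pA, overtilting by 0.4–0.8° to even out the back.

Tune both deposition times on a trial section. The cap must outlast the polish, and a thin front layer must outlast the thinning.

The support for this approach is qualitative and comes from plant roots, and other groups' outcomes are inconsistent. Check your trial lamella by cryo-TEM before thinning the rest. It should have a continuous platinum band without voids and very little curtaining. Streaks that originate at holes in the band indicate a fault in face preparation or coating. None of this will rescue poorly vitrified organoids.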